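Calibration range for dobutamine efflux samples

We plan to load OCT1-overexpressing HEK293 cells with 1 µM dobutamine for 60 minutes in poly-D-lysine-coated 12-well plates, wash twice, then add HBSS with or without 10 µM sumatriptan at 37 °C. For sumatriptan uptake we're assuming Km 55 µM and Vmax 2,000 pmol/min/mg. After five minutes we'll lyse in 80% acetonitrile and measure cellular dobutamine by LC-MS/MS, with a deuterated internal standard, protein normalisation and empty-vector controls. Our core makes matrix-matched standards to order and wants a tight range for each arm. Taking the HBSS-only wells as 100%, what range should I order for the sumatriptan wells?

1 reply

The tempting answer is a range below 100%, because an outside substrate can speed efflux by returning the carrier to its inward-facing state and by blocking recapture. But that expectation assumes the added substrate stays mostly outside, which is worth checking in overexpressing cells over five minutes.

With your constants, 10 µM sumatriptan occupies about 15% of the outward-facing sites and enters at roughly 310 pmol/min/mg. Assuming around 6 µL of cell water per mg protein, that is about 50 µM per minute. Uptake will slow as it accumulates, but membrane potential favours concentrating a cation, so the inside could pass 55 µM within a minute or two and reach 100 to 200 µM. You would then have modest occupancy outside and a substantial competitor inside, where dobutamine must bind to leave. OCT1 can also return empty, so exchange need not provide much acceleration. The inward-facing affinity and free cytosolic concentration are unknown, but this points towards slower efflux and more retained dobutamine.

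Blocking recapture pushes the other way, though weakly, given that low external occupancy and the dilution of released drug into the well. Dobutamine's catechol can be oxidised or methylated, but both arms share the loading period and sumatriptan has no obvious reason to change those losses much. Passive leakage would mainly pull the arms together. Sumatriptan might suppress ionisation, which your deuterated standard should largely correct.

The ceiling is whatever was in the cells after washing. If the HBSS wells lose half their load, complete inhibition would read 200%, and if they lose two thirds, 300%.

I'd order 70% to 300% of the HBSS-only level, expecting results around 110% to 180%. I'm moderately confident about the direction and less so about the size, so I wouldn't let the core trim it further. Keep some lysate back so that any sample above the top standard can be diluted in blank matrix and rerun.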